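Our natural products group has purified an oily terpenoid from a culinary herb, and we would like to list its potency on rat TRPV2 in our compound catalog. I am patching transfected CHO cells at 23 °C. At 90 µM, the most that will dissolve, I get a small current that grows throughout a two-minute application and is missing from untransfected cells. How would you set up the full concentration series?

Prime with heat, then record warm. Priming enlarges the response, but at room temperature it may still develop too slowly, and early readings would distort your EC50.

Using one cell per coverslip, hold at −70 mV without agonist and ramp once to about 60 °C at 5 °C/s. Then maintain 42 °C, below the heat threshold, and apply ascending concentrations, letting each plateau. Subtract the primed 42 °C baseline, fit the Hill equation, and report an apparent EC50 for these conditions. Evidence across agonists is thin, so verify that your curve flattens by 90 µM, and heat your controls identically.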